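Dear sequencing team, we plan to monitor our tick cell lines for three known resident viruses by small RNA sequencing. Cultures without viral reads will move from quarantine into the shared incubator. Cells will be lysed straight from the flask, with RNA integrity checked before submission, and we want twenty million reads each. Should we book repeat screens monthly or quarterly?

Dear colleague, degraded RNA is what people generally fear, but your immediate lysis and integrity check cover that.

The schedule rests on a test that reports an agent only if its host acts on it. When that action is consistently absent, repeating the test repeats the miss. Young brain organoids, for example, can seem to lack a hormone-converting enzyme when only their medium is sampled, possibly because the product never gets out. Your screen depends on the tick cells cutting up viral RNA, so an infected culture might leave quarantine and pass every later check.

I can only suspect this in ticks. Mosquito cultures, however, can maintain densovirus without detectable viral small RNAs, despite plenty in another infected stock of their line. Please regard empty libraries as undetermined. Before releasing each stock, run RT-PCR on random-primed cDNA, with two amplicons per virus, a host gene and positive controls. Compare those results with the first libraries, and build the repeat schedule around the direct test.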